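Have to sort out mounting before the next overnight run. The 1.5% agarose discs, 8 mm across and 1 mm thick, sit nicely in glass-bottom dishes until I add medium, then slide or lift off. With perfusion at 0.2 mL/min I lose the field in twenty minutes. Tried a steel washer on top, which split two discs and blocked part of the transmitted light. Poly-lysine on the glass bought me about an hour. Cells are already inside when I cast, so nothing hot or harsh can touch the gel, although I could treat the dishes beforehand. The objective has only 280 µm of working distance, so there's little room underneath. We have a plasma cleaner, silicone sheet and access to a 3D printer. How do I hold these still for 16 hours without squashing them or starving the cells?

I'd cast the discs onto a dried agarose film and surround them with a silicone retainer. The film gives the gel something to grip, the retainer stops sliding and lifting, and neither uses meaningful working distance.

- Plasma clean the dishes for about a minute, spread a thin layer of hot 0.2 to 0.5% standard agarose, remove the excess, and dry completely at 50 °C or overnight. Sterilize under UV.
- Cut a ring from 1 mm silicone with an 8 mm opening and three or four gaps for medium. Scrape the film away where it will sit, since silicone needs clean, dry glass.
- Cast the cell suspension directly on the film at 37 °C, using a temporary uncut ring as the mold. Let it set fully in a humid chamber, then swap in the gapped ring.
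- Add two or three silicone tabs overlapping the disc's rim by about 0.5 mm, supported by the ring. They should just clear the gel, so it carries no load and the center stays open to light and medium.

If you have to transfer precast discs, use the same ring with coarse nylon mesh across the top and a window cut for imaging. Your washer could weight this if it rests entirely on the silicone and clears the light path. A printed clip that wedges against the dish wall also works, but keep resin prints out of the medium unless you've tested them, since many leach toxic compounds.

Your flow rate is modest, so pulses, bubbles or a fluctuating liquid level may be doing most of the pushing. Aim the inlet at the dish wall, add a bubble trap, and set the outlet to keep about 2 mm of medium above the gel. Prewarm and gas-equilibrate the medium so bubbles don't form underneath.

Try a cell-free disc with beads for two or three hours at double flow first. On the night, allow 30 minutes of perfusion before saving positions.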